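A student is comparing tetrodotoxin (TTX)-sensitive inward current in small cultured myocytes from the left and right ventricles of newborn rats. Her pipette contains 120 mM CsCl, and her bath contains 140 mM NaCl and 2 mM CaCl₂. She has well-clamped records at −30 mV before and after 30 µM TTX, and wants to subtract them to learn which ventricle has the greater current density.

TTX removes every flux through the channel, so

I(control) − I(TTX) = I(Na) + I(Ca) + I(Cs).

In a Na⁺-free bath, the first term vanishes, and outward Cs⁺ flow can cancel the small inward Ca²⁺ current. That measurement needs impermeant N-methyl-D-glucamine in the pipette.

Her bath, however, supplies 140 mM Na⁺, which permeates far more readily than either other ion. The first term dominates, leaving

I(control) − I(TTX) ≈ I(Na).

She can keep her Cs⁺ solution, subtract as planned, divide each peak by cell capacitance, and compare Na⁺ current density between the ventricles.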